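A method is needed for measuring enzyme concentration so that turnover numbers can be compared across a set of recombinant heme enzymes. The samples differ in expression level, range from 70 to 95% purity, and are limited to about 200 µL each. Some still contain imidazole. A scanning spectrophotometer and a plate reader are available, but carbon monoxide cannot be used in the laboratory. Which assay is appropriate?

Use the pyridine hemochromagen assay. It measures heme, so apoprotein and colorless contaminants don't count toward the enzyme concentration. Alkali unfolds the protein and excess pyridine displaces other ligands, including imidazole, so one extinction coefficient serves every enzyme with the same heme type.

In a fume hood, mix 50 µL of clarified sample with 50 µL of 0.2 M NaOH, 40% pyridine and 0.5 mM potassium ferricyanide. Scan from 500 to 600 nm in a capped quartz microcuvette suited to that volume. Add 2 µL of fresh 0.5 M sodium dithionite in 0.5 M NaOH, mix gently and rescan immediately, repeating until the peak stops growing.

For heme b, use 34.7 mM⁻¹ cm⁻¹ at 557 nm for the reduced spectrum. If backgrounds vary, use the reduced minus oxidized spectrum, taking 557 minus 540 nm with 24.0 mM⁻¹ cm⁻¹. Remember the twofold dilution. Heme c peaks at 550 nm and needs its own coefficient. Aim for 3 to 20 µM heme in the cuvette, and practice on myoglobin first. Duplicates will leave you half of each sample.

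For a large set, use the plate reader with a pyridine-compatible plate and a myoglobin standard curve, since pyridine can attack polystyrene. For repeat preparations, calibrate each enzyme's Soret absorbance against the assay and use that nondestructive reading thereafter. Desalt first, because imidazole can shift the Soret band. A280, Bradford and BCA are useful only for estimating heme occupancy.

Report turnovers per heme, bearing in mind that free heme and inactive holoenzyme also count. Imidazole can inhibit these enzymes too, so ideally spin-desalt everything into one buffer before measuring both concentration and activity.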